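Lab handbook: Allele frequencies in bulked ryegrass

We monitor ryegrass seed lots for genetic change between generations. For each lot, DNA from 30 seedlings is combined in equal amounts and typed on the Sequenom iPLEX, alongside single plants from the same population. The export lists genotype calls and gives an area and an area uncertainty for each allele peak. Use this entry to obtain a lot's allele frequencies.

The usual raw area ratio counts spurious signal from absent alleles, scattering homozygotes inward.

1. Calculate x = area_A − uncertainty_A and y = area_B − uncertainty_B. This can markedly tighten homozygotes while barely moving heterozygotes.
2. Discard weak assays (x + y below about 3), zero remaining negatives, and calculate p = atan2(y, x)/(π/2) in radians.
3. Plot single plants with and without subtraction, because the evidence for it is limited.
4. Interpolate each bulk's p linearly through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), using that SNP's single-plant means and clamping outside them. Heterozygote-only correction cannot fix homozygotes lying far from 0 and 1.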